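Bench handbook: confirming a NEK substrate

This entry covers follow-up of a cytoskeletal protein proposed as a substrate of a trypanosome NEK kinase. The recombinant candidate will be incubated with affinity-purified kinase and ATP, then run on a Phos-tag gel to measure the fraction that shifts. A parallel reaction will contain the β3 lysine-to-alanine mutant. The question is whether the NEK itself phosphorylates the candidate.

1. Establish the control's activity before interpreting any shift. The lysine mutant of a divergent Trypanosoma brucei DYRK keeps about half its activity on a generic substrate in vitro. Your NEK may behave differently, but kinase family is not a known guide to which mutants stay active. A shift in both lanes could lead you to reject a real substrate.

2. Leave cellular phenotypes out of this decision. That DYRK mutant acts dominantly and resembles a knockout, whereas several nearly inactive versions have no dominant effect.

3. Purify wild type and mutant in parallel, and take host cells lacking the construct through the same procedure. This mock shows how much activity the purification brings along by itself.

4. Blot dilutions of both enzymes and adjust them to equal amounts. Otherwise, a scarce mutant can look inactive and an abundant one can look too active.

5. Run a wild-type time course on a substrate the NEK accepts, at the ATP concentration planned for the candidate. Choose a time when product is still accumulating linearly, because a weaker enzyme can catch up once the reaction plateaus.

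6. Assay all three preparations together. Calculate residual activity as (mutant − mock) / (wild type − mock), which is meaningful only when wild type is well above mock.

7. If the mutant is near mock, keep it and make no others, since it already does the job.

8. If it is well above mock, prepare it again within a small panel that includes catalytic-aspartate and activation-loop mutants. This tests both the batch and the substitution. If all stay high, improve the purification, as a contaminating kinase may be contributing.

9. Run the candidate with wild type, mock and a well-expressed mutant that measured near background. Accept it as an in vitro substrate if wild type produces a phosphatase-sensitive shift clearly beyond both controls.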